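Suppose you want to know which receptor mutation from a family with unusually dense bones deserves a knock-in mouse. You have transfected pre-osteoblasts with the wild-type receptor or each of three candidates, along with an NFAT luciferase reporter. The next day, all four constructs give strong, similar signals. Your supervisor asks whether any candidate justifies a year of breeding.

Don't reject any candidate yet. By 24 hours, overexpression can saturate the response, letting wild type catch up with a mutant three times as active. Repeat the transfection and lyse about 9 hours after adding the mix, even though this receptor signals indirectly. Alternatively, titrate the receptor plasmid in twofold steps from about 6 ng per well of a 24-well plate, keeping total DNA constant. Nine hours is only a starting point, so confirm that signals exceed empty vector and are still rising. Choose your mouse from the mutant-to-wild-type ratios there.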